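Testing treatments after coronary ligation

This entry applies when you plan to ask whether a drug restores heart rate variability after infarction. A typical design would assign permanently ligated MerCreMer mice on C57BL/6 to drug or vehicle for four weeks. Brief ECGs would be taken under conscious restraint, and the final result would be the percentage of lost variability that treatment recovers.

Establish that untreated infarction lowers variability in your mice before dosing any. Restrained C57BL/6 MerCreMer mice lose very little, leaving even a good drug almost nothing to restore. Their 129/Sv hybrids fall some 60–80% below unoperated controls.

1. Compare untreated infarcted and sham C57BL/6 mice, because the outcome varies from lab to lab. Use archived traces or ten-minute ECGs from day 7.

2. Calculate the standard deviation of RR intervals and the root mean square of successive differences. Keep the strain if they clearly drop, since you then have a deficit to treat.

3. If they hold steady despite proven infarcts and adequate groups, try a pilot in C57BL/6 × 129 F1 mice. Include shams, because surgery may contribute to the drop.

4. Allow two to 2.5 ligated hybrids per survivor required, as around half will die.

5. Define percentage recovery as 100 × (drug − vehicle) / (sham − vehicle), using group means. A denominator near zero makes this meaningless, so start dosing only in a line with a clear deficit and acceptable survival.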